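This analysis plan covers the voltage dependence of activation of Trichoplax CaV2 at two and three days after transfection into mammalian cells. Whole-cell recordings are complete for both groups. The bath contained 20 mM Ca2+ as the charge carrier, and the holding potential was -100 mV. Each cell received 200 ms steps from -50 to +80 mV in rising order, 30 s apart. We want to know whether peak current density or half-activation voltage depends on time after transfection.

We will analyze the existing sweeps by the standard procedure. Sweep order is a concern for this channel when Ba2+ carries the current, because responses then dwindle from pulse to pulse despite rests as long as a minute. Such recordings need 50 ms at -200 mV directly before each depolarization. Ours were made in Ca2+, in which the current is stable at 30 s intervals, so they need neither a correction nor a repeat with a prepulse.

1. We will apply the same seal, leak and series resistance criteria to both groups, with the recording day hidden from the analyst. Residual voltage error will be estimated as peak current multiplied by uncompensated series resistance.
2. We will subtract linear leak and measure the peak inward current at each voltage, excluding the capacitive transient.
3. We will divide each peak by cell capacitance to give current density in pA/pF, and record each cell's largest inward density and the voltage at which it occurs.
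4. We will extrapolate the straight portion of the curve beyond its peak to zero current to obtain the apparent reversal potential, Vrev.
5. We will convert currents to conductances using G = I/(V - Vrev). Voltages near Vrev will be omitted because the small denominator magnifies noise.
6. We will fit each cell separately with G/Gmax = 1/(1 + exp((Vhalf - V)/k)), where Vhalf is the half-activation voltage and k is the slope factor, and inspect the residuals.
7. We will report the differences between days in peak density and Vhalf with 95% confidence intervals, accounting for cells that came from the same transfection.

In this bath, we expect the largest current near +20 mV and half-activation near +5 mV. A large departure will prompt a check of solutions, voltage offsets and clamp quality, but will not by itself exclude a cell.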